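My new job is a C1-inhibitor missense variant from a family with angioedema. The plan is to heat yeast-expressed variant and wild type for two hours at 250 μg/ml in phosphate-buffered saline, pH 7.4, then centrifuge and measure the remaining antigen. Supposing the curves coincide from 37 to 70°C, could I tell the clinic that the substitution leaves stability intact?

That would be a sweeping negative drawn from a single, stripped-down setting. When a defect needs a second pressure before it matters, leaving that pressure out makes damaged and normal look alike. I think of worm sperm lacking a certain chromatin mark, which reportedly give sterile offspring only if the mothers carry two particular mutations. Nobody knows why, but with other mothers the mark might seem dispensable.

Saline could be my forgiving background. It lacks the hundreds of grams of macromolecules per litre that push proteins towards association in cells. I would tend to understate a defect, and the clinic might dismiss a relevant variant.

So matching curves would show only similar heat stability in dilute buffer. A C1-inhibitor variant can pass that test and still be clearly less stable in 30% Ficoll, probably because this polymer crowds it, though how often that happens is unknown. Before reporting, I'll mix each protein at 1 mg/ml with three volumes of either 40% Ficoll or buffer, and heat all four combinations together in triplicate. The clinic will get the variant-minus-wild-type midpoint for each medium, with confidence intervals.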